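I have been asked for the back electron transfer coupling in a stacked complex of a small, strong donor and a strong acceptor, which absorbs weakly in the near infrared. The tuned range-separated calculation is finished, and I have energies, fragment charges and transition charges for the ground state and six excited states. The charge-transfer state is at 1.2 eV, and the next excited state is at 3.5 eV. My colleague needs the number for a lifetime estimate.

Will two-state fragment charge difference do? It can inflate recombination couplings up to about a hundredfold when charge-transfer states mix with neighboring local excitations, however distant the ground state is. But my charge-transfer state has no excited neighbor within 2.3 eV, so that crowding is absent. I will use the usual formula, with gap ΔE and donor-minus-acceptor charge matrix Δq:

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

Reports on that inflation are mixed anyway, and my routine comparison with a measured lifetime will serve as a rough check.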